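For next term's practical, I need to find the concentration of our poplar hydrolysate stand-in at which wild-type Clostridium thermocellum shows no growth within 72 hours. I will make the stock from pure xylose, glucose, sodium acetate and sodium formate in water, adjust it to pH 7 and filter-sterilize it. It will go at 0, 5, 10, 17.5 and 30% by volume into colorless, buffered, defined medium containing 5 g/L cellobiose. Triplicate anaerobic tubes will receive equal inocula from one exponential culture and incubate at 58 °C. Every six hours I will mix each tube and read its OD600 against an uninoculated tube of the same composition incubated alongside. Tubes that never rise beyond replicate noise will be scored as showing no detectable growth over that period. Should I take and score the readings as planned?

Sugars held at 58 °C for three days can brown, especially xylose in a medium containing amino compounds, and that could raise the optical density without any growth. Your blank has the same composition and spends the same time at the same temperature, so it should brown alongside the cultures. Such color also absorbs only weakly at 600 nm. The same blank accounts for any slow precipitation of medium salts, and your pure, filtered stock brings in none of the particles or dark lignin products of a real hydrolysate.

Could cells grow without your seeing it? Cellobiose is soluble, so there are no cellulose fibers to cloud the tube or carry attached cells to the bottom, and mixing resuspends cells that settle. C. thermocellum can lyse after exhausting its substrate, which would make a single final reading unreliable. But 5 g/L cellobiose supports obvious turbidity, and a culture is very unlikely to rise and clear completely between readings six hours apart. A few divisions from a small inoculum might stay within the noise, which your wording of "no detectable growth" already allows for.

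A flat trace could also come from an unhealthy inoculum or a bad batch of medium, but the 0% tubes would reveal either. Neutralizing the stock and buffering the medium make simple acidification an unlikely cause. Using one exponential culture keeps starting differences small, and triplicates should expose an occasional tube that has admitted air. Cells that are alive but lag beyond 72 hours do not undermine the result, since you are making no claim about killing.

Your concentration steps will bracket the threshold, so growth at 17.5% and none at 30% would place it somewhere between them. It is also possible that every concentration will permit growth. Neither outcome would indicate a fault in the measurement, and a tested concentration that reliably prevents growth is enough for a practical.

I see no reason to add plating or another assay, and I am confident the method suits your question. Take and score the readings as planned.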